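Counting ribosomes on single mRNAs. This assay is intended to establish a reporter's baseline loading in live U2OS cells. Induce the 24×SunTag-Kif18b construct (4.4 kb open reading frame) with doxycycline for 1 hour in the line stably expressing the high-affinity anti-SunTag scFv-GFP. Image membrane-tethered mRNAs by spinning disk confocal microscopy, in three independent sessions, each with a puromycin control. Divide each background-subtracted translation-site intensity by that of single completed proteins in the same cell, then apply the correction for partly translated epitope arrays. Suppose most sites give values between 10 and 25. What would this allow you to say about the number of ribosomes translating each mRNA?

I am borrowing a calibration that works for finished SunTag proteins, which have had ample time to fill their arrays from a pool of free antibody. Do nascent chains get the same opportunity? This reporter has about 1,470 codons, so at roughly 3 to 5 codons per second, each chain spends five to eight minutes on the mRNA. The scFv is already folded and fluorescent, and at a plausible few hundred nanomolar it should bind within seconds to tens of seconds. That leaves only the newest few epitopes bare, on the chains still making the array, costing perhaps 5 to 10% of the signal. A twofold undercount would need delays of minutes, which seems unlikely.

The method also relies on antibody remaining in excess. Prolonged expression could exhaust it, but a one-hour induction limits the accumulated protein, and being able to resolve single completed molecules suggests that little has built up. Using a standard from the same cell also cancels any shortfall in occupancy shared by both species. The main remaining difference, that some ribosomes have not finished the array, is already corrected for.

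I would therefore say that most translating reporter mRNAs carry about 10 to 25 ribosomes, or one per roughly 180 to 440 nucleotides, which is physically comfortable for a ribosome covering about 30. Loss of the sites with puromycin would confirm that the signal is nascent protein. This is a sound estimate of baseline loading on this reporter's active mRNAs, although it does not by itself give initiation or elongation rates.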